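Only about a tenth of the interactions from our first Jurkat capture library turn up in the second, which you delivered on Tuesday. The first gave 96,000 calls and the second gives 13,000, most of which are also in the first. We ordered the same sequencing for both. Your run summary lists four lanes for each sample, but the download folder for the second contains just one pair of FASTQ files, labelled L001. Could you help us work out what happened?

Most likely you received only one of the second library's four lanes. A quarter of the reads could explain this drop, because weaker interactions fall below the calling threshold while the strongest survive, which fits your 13,000 being mostly in the first list.

The quickest check is to count the reads in the L001 R1 file (uncompressed lines divided by four) and compare that with the sample's total in the run summary. Merged files sometimes keep the L001 label, so check the lane field in the headers throughout the file too.

- If you have about a quarter of the total, we need to supply L002 to L004, or repeat demultiplexing if they were never generated. No new sequencing should be needed.
- If the count matches but is far below the first library's, the sample was underrepresented in the pool and needs a top-up.
- If both libraries have similar counts, compare valid pairs, duplication and on-target rates, since poor ligation, complexity or capture could mean remaking the second.

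Please send us the count and run ID, and hold off on any lab work. Once you have all the lanes, verify the checksums, concatenate R1 and R2 separately in the same lane order, and rerun from the start so duplicates are removed across lanes. Expect far more calls, though even good replicates overlap only partly.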